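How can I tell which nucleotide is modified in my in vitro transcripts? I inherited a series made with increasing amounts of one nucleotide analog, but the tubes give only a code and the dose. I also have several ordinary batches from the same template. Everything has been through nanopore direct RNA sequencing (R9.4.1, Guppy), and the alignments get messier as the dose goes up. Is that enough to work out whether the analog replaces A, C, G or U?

Uridine is the least reliably called base with this pore and caller, and it can collect most of the extra mismatches even when the analog is a cytidine. Pseudouridine and biotinylated cytidine both push errors up mainly at reference U, so totals by base cannot settle your question. Subtracting the totals from your ordinary batches leaves the same problem, because the added errors really are at U. Save those curves for showing dose response.

What you need is the identity of the individual sites that change most.

1. Make sure your ordinary batches were prepared independently, since they are your controls.
2. For every position in every sample, calculate mismatches / (matches + mismatches).
3. Subtract the average control rate at that very position. This is the crucial step, as it stops sites that are always miscalled from dominating. Let the disagreement among controls set your noise threshold and minimum read depth.
4. Sort the adequately covered positions by the difference, and tally reference bases in the top and bottom 5%. For 2 kb, that means about 100 sites at each end.
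5. Pick the base that is overrepresented at the top compared with both the bottom and the full transcript. It should stay ahead at other cutoffs and lose its lead when you score one control against another.

For support, see whether indels climb with dose, and examine dwell times in five-base windows centered on your candidate. Go by the size of the shift, since tiny changes can have impressive P-values. Raw current comparisons sometimes help, but can miss pseudouridine and N1-methyladenosine.

You will get a probable parent base, without distinguishing cytidine analogs or classifying single reads. Don't trust the ranking for 2′-O-methylation. It has had little validation, so try it on known analogs in your own template.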